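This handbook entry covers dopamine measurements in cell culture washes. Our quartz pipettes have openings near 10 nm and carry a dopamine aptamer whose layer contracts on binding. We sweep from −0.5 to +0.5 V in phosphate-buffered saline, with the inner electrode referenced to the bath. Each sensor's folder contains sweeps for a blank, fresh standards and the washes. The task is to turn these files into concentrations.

A quick calibration using the larger, negative-bias current could make a working sensor look dead.

1. Extract currents on the low-current branch, near +0.5 V. Contraction packs charge more densely and is thought to hinder ion movement. Both lower this current, but they nearly offset each other at negative bias.
2. Calculate I/I_blank − 1, expecting drops of up to roughly a tenth. Read washes against the unsaturated standards, since the response can plateau early.
3. Confirm that negative bias shows little trend and a scrambled-sequence sensor stays unresponsive, because this pattern supports specific switching.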